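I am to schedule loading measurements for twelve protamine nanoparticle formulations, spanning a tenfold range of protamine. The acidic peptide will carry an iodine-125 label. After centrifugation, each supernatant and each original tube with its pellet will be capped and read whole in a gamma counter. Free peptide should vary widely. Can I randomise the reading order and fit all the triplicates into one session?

Strong and weak samples will alternate in one instrument, which makes me think about memory between readings. Wetted surfaces can collect a solute from one sample and shed it into another. In reversed-phase HPLC, an acidic peptide can do just that, especially when short of protamine, and I would add equal protamine to standards and supernatants and test for carry-over.

But that requires a surface that successive liquids touch. My samples stay capped, and only their radiation reaches the detector. No peptide passes between readings, although any stuck to a pellet tube's wall would count as loaded in any order, which I can check separately with a particle-free tube.

I'll therefore randomise all seventy-two tubes in one session, with the usual background subtraction and enough counting time for the weakest. The schedule needs no protamine additions or intervening wash blanks.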